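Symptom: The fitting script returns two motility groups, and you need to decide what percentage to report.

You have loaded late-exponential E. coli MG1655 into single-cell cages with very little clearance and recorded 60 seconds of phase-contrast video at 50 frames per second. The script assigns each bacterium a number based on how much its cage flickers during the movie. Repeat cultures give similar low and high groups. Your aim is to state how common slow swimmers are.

Likely cause: The low group may mix cells that are always slow with able swimmers caught in a lengthy lull. Caged bacteria can alternate between vigorous and weak motion, so the fitted weight can be too high in every repeat.

Decisive check: Recover the mean intensity of each cage frame by frame. Using a moving window of about 5 seconds, plot M(t) = SD(window)/SD(empty cage) for individual cells. If traces move between low and high levels, the groups at least partly reflect temporary states. If cells never switch, keep the script's answer.

Remedy:

1. Calculate M for dead and nonmotile controls under matching flow. Leave low-scoring cells in the dataset, because screening at the nonmotile level can remove roughly half the low group.
2. Combine all windows so that each cell counts equally. For a bimodal result, fit two Gaussians and separate the states where their weighted densities meet. Without two modes, report the distribution itself.
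3. Time each cell's lulls and calculate q = windows below threshold/all its windows.
4. Label cells persistently slow at q > 0.9, persistently fast at q < 0.1, and switching in between. These boundaries have not been validated, so try others, and try other window widths.
5. Give all three fractions and the movie duration. If only two categories are allowed, use persistently slow and capable of fast swimming. Say how many persistently slow cells cannot be told from nonmotile controls. Quote mean q separately as the share of time spent slow.
6. Bootstrap cultures and cells for intervals, since neighboring windows share frames.

Verification: Compare the persistently slow fraction with the script's figure, as the typical gap is not well established. Then analyze progressively longer portions of the movies. A fraction that keeps shrinking is only an upper bound, and you need more than 60 seconds.

Limits: M is not a calibrated speed, and another cage shape may change the switching. Track unconfined cells before drawing conclusions about free swimming.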